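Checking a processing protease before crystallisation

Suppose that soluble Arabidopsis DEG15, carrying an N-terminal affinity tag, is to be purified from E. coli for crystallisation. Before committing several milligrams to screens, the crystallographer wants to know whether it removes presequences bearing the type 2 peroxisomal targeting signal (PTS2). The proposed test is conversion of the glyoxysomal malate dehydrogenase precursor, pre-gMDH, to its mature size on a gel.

A mature-sized band arises whenever something cuts near the end of the presequence. In pre-gMDH, even an unrelated protease is reported to find the correct site, so this band cannot establish specific PTS2 processing. Bacterially made Arabidopsis DEG15 is itself described as maturing pre-gMDH while sparing thiolase and citrate synthase precursors. All three should therefore be tested.

Translate them with 35S label in reticulocyte lysate and clear at 50,000 × g for 20 min. Combine 10 µL of each with 10 µL enzyme, in either 2 mM Ca2+ plus calmodulin or 2.5 mM EDTA/EGTA. Enzyme and calmodulin concentrations must be chosen by the experimenter. Include buffer-only and inactive-enzyme controls, incubate at 30 °C for 3 h or overnight, and analyse by SDS-PAGE.

An uncut precursor may simply be poorly cleavable. If only pre-gMDH matures, repeat beside non-denatured wild-type and deg15 cotyledon extracts. Processing of the others by wild type alone means that the batch is deficient or lacks a plant factor, which calls for another source. If wild type fails or the knockout cuts equally, withhold judgement and test the construct in plants. Commit to crystallisation the batch that yields all three mature products, with none in the controls.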